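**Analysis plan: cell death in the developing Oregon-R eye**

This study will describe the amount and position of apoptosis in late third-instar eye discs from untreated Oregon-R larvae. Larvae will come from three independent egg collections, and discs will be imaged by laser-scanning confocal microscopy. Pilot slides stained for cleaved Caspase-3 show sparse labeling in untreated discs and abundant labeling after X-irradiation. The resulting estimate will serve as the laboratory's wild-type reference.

**Primary marker.** We will stain untreated discs for cleaved Dcp-1 before drawing any conclusion that apoptosis is low. Anti-cleaved Caspase-3 can respond strongly to induced death while leaving normal discs almost unlabeled. The irradiated pilot thus confirms the staining procedure without establishing sensitivity at baseline, and a larger sample would not correct that weakness.

**Staining.** Siblings from each collection will be divided between anti-cleaved Dcp-1 (Cell Signaling, Asp216, initially 1:200) and anti-cleaved Caspase-3. They will be processed in parallel tubes because both antibodies come from rabbit. All discs will receive phalloidin to show the morphogenetic furrow.

**Imaging.** We will acquire stacks at fixed settings and inspect the strip immediately anterior to the furrow, where Dcp-1 may reveal apoptotic progenitors. Evidence for this advantage is limited, and findings differ between laboratories for unknown reasons. Our untreated discs will test whether it applies here.

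**Outcome.** On each maximum projection, we will outline the eye field anterior to the furrow, since including the whole disc would dilute a narrow band. One threshold that captures labeled cells will be applied throughout the series.

Apoptotic index = Dcp-1-positive pixels in the outline / all pixels in the outline.

The index describes labeled area and will not be interpreted as a death rate or converted into a Caspase-3 equivalent.

**Specificity.** If baseline signal is present, we will knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. A fall almost to zero relative to driver-only controls will support attributing the signal to apoptosis.

**Reporting.** We will give the marker, signal location and per-disc index. Any interim account of the pilot will note that Caspase-3 may underdetect normal apoptosis. A missing band alone will not disqualify a staining run. If both markers are nearly blank, we will state that little apoptosis was detected with either under these conditions, without claiming that none occurs.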